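**Judging an esxB/esxA complement in Mycobacterium marinum**

An M. marinum esxB/esxA deletion mutant complemented from an integrating plasmid can grow about as well as wild type in Dictyostelium, even when blots of broth cultures show no EsxA and only a trace of EsxB. This happens with a blot that readily detects wild-type EsxA. Requiring a band before accepting a clone therefore risks discarding a working control, and a missing band alone does not establish mutant-like growth. The evidence is narrow, so how often blot-negative clones rescue is unknown.

**Why it happens**

The cause is unsettled. Growth may need less EsxA than the blot detects, particularly with an antibody raised against the M. tuberculosis protein. Alternatively, the complement may make more inside amoebae than in broth. Rescue without a band therefore does not rule out reduced EsxA secretion as a contributor to another mutant's attenuation.

**What to do**

1. Confirm the genotype, insert sequence and normal broth growth. Keep correct clones even if their bands are weak or absent.
2. Blot lysates and culture filtrates for both proteins beside wild type and the deletion parent. Include long exposures, which can reveal faint EsxB in the lysate. That band is only indirect evidence of its partner, EsxA. Report expression separately from rescue.
3. Infect amoebae with the complement, wild type and deletion parent side by side, checking that starting loads are similar. A workable assay follows GFP-labelled bacteria in a plate reader for 72 hours at 25°C. Extracellular bacteria also fluoresce, so wash them off and suppress their growth; 5 µg/mL streptomycin with 5 U/mL penicillin works. Compare fold change in fluorescence across independent experiments.

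If growth is intermediate or mutant-like, low expression remains a possible cause. Recheck the construct, and check the envelope lipid PDIM by thin-layer chromatography. Hemolysis is no substitute, because PDIM loss in M. marinum leaves it about normal while giving intermediate growth in amoebae. If both checks pass, try another clone or construct first.

**Limits**

Restored growth in amoebae does not establish normal secretion or membrane damage, so measure those directly if your conclusions depend on them. Rescue at very low expression has also been reported in mammalian cells, but test for it before counting on it there, in animals or with another construct.

**The decision**

Run the infection before discarding a genetically correct, blot-negative clone. If it reproducibly outgrows the mutant and approaches wild type, use it as a complement for growth in that host.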